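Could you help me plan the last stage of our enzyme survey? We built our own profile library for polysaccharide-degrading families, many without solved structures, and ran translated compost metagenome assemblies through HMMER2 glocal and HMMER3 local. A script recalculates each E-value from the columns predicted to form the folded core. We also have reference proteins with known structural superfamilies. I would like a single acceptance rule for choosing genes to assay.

Make that rule a shared error rate, with a separate E-value threshold for each search. Under one threshold, a larger share of HMMER3's wrong-superfamily hits would survive core rescoring, probably in part because it reports fragments already selected for scoring well.

First, list every profile corresponding to each reference superfamily, and reserve some superfamilies for validation. Exclude profiles without core columns from this procedure.

Next, put the remaining references through both complete pipelines. Label hits to other superfamilies' profiles as negatives, inspecting the strongest for real structural similarity.

Then comes the decisive step. Sort each program's negatives by core E-value, smallest first. To admit 10% of them, set that program's threshold at its tenth percentile. Expect HMMER3's to be roughly 100 to 1,000 times smaller, although that range is not established for custom libraries like yours.

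Finally, confirm error rates and sensitivity on the reserved superfamilies. Record how many negatives pass, since HMMER2 may report many more overall. Repeat the calibration whenever you change profiles, versions, filters or reporting thresholds.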